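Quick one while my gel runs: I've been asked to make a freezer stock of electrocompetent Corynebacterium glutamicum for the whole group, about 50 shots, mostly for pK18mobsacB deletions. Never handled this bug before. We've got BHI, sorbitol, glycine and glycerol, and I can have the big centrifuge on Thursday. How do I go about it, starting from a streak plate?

On Wednesday, inoculate a fresh colony into 50 mL BHIS (37 g/L BHI, 91 g/L sorbitol) and shake overnight at 30°C. On Thursday, dilute into 500 mL BHIS to OD600 0.3 and grow to about 1.5, roughly three to five hours.

Chill, spin at 4,000 g for 15 minutes at 4°C, and wash four times in ice-cold 10% glycerol. Resuspend to 5 mL, snap freeze 100 µL aliquots and store at −80°C.

Test one with 1 µg of a pK18mobsacB deletion construct (2 mm cuvette, 2.5 kV, 25 µF, 200 Ω). Immediately add 1 mL BHIS at 46°C and hold there for six minutes to suppress restriction. Recover for two hours at 30°C, then plate everything on BHIS with 15 µg/mL kanamycin.

Expect few integrants, after two or three days. If there are none, regrow with 2% glycine to weaken the wall.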